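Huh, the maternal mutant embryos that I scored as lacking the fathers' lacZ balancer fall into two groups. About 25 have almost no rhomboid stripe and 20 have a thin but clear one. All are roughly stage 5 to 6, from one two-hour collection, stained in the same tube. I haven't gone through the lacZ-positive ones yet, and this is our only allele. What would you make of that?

My best bet is that the thin stripes belong to paternally rescued embryos whose lacZ was too faint to call. Losing a maternal regulator may weaken a reporter such as ftz-lacZ, and missing most carriers would give your near 1:1 split.

1. Score the lacZ positives. If they're well under half the total and have similar stripes, that supports miscalling. Repeat with a lacZ RNA probe in a separate color, also crossing the same fathers to wild-type mothers. If only the mutants fall short, validate another marker or report zygotic genotype as unknown.
2. Restage both groups by membrane ingression, comparing matching orientations. If stripes appear only in older embryos, rhomboid is probably delayed, and 30 minute collections should resolve it.
3. If both groups persist among stage-matched, reliably genotyped nulls, suspect variable expressivity or residual activity. Fathers carrying a deficiency would test the latter, and maternal RNAi would give you independent evidence without a second allele.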